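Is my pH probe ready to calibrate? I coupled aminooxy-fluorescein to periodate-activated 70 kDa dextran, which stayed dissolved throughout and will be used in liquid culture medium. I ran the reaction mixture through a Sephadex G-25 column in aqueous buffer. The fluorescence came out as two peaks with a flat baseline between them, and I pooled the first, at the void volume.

Your two peaks arise because the large conjugate bypasses pores that delay the small, unreacted dye. Aqueous cleanup becomes unreliable when the labeled material is an agarose gel, which can hold unbound dye for weeks and calls for DMSO dissolution, acetone precipitation and an overnight acetone soak. Your dextran stayed in solution, so your product contains no gel to retain dye, and the column separated the two as intended. Go ahead with the pooled fraction. Dilute it into medium at several known pH values and record your calibration curve as usual.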